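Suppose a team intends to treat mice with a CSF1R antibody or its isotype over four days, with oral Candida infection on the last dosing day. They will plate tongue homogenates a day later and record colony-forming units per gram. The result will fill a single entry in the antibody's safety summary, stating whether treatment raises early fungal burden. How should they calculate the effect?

Each mouse's log burden is the infected baseline, plus any treatment effect, plus individual variation. Random allocation gives both groups the same expected baseline, so subtraction leaves the effect:

Effect = mean log₁₀ burden with antibody − mean log₁₀ burden with isotype.

Blaming that difference on macrophages would require more work, because blockade in infected tongues removes Langerin⁺ dendritic cells. The safety entry, however, asks only whether treatment changes burden, and the subtraction holds whichever cells are responsible. Run the two groups and report the difference with its confidence interval.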